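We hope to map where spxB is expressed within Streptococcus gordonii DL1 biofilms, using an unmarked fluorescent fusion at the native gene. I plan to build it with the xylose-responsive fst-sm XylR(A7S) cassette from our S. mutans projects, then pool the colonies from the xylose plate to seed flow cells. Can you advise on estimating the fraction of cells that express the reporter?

The A7S repressor is the detail to fix. It selects well in S. mutans but essentially not at all at spxB in DL1, so your pool would be dominated by unedited cells, and you would score them as cells with the gene switched off. The XylR(A7T) version, IFDC4, cuts that background about a thousandfold at this very site. Rebuild the intermediate with it, sequence the complete cassette once it is in DL1, and select the replacement on 1% (wt/vol) xylose. Seed your flow cells from single colonies with a confirmed fusion.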